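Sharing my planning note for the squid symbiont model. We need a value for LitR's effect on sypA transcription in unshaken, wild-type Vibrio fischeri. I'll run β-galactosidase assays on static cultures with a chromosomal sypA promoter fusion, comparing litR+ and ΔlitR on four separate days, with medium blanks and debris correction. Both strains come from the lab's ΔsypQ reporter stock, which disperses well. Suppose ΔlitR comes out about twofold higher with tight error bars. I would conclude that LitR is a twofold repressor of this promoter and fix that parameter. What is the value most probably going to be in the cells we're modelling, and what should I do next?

Would I trust the twofold measurement? Yes, for the strains measured. Four separate days, blanks and debris correction deal with the ordinary assay errors. A chromosomal fusion avoids copy number changes.

Are those the cells being modelled? No. SypQ is a glycosyltransferase needed to make the Syp polysaccharide. The stock disperses well because it cannot build that matrix.

Does the deletion cancel because both strains carry it? Only if its effect is independent of LitR. I doubt that in static culture. Losing LitR tends to promote biofilm there. With sypQ intact, the mutant could form a stronger pellicle than its parent. Its cells would then meet different oxygen levels, nutrients and local signals. Blocking polysaccharide assembly could also disturb the envelope and feed back on syp regulation. Either route could change the ratio, and tight error bars would not reveal it.

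Could the deletion be harmless? It could, if neither strain makes much Syp in your medium. But the note does not establish that, and unshaken growth is where I would least assume it.

Can I predict the direction? Not securely. Matrix could reinforce the difference. It could also erase it, if packed cells in the mutant pellicle slow down or other inputs dominate the promoter. A reporter ratio also cannot show that LitR binds there directly.

My expectation is a modest effect in wild-type cells, with a real chance of almost none. I have low confidence in any exact number, and twofold is supported only for the ΔsypQ background. Leave the parameter free for now. Repeat the static comparison with sypQ intact, alongside the existing pair. Harvest each whole culture, including the pellicle, and normalize the lysate to total protein, since clumps spoil optical density. Use the ratio from the intact background in the model.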